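When does a steady result conceal a large change? Pharmacologists can reduce the receptor US28 until a protein blot no longer detects it, yet still record strong signaling. Probably a trace of receptor keeps the cell's relay system working near capacity.

Fly geneticists can alter a hybrid male's mating preference with a piece of another species' chromosome, yet see him spurn that species' females as completely as ever, probably because several deterrents back one another up. Each observer is watching a response with plenty in reserve.

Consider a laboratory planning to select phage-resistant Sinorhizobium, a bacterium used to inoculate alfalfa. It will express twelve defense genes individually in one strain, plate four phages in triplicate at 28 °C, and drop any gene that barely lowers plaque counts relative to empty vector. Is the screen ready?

This screen also rests on an outcome that may have capacity to spare. Just as scant receptor sustains a signal, and remaining deterrents sustain rejection, a diminished brood of phage probably sustains a plaque. Protective genes could be thrown away.

In one defense family of gut bacteria, plates can understate protection that liquid cultures show more strongly and consistently. Whether that holds here needs checking before any gene is dropped. For every pair, infect equally growing defended and control cultures with one phage per hundred to thousand cells. Once control phage have multiplied at least a hundredfold, and before they level off, remove the bacteria and count progeny on an undefended strain. Keep genes that reproducibly protect in either assay.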